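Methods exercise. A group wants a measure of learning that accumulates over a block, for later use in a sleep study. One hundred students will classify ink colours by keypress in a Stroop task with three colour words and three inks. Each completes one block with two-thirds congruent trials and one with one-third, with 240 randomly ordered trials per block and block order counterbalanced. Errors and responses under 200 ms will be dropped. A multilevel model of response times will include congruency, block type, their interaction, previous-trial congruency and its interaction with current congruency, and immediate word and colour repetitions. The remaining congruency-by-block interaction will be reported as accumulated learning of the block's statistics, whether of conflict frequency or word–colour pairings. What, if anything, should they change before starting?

With three words and three inks, the one-third congruent block makes all pairings equally likely. In the two-thirds block, each word appears in its own colour four times as often as in either alternative. That mixes conflict frequency with pairing frequency, but the group accepts either kind of learning, so it does not undermine their claim.

Counterbalancing handles average practice effects, and the trimming is ordinary. One hundred students should be enough for a group effect. The harder issue is the word accumulated.

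The interaction responds to anything that differs between blocks and changes the congruency effect. The model removes the influence of the immediately preceding trial, but trials two, three and four back are also more often congruent in the mostly congruent block. An adjustment to conflict that fades within a few trials would therefore survive as a block effect.

Retrieval of the last response made to the current word would do the same. With three words, that encounter is the preceding trial only a third of the time, so the repetition terms miss most such encounters. Someone who remembered only the latest response to each word could produce the predicted interaction while accumulating nothing, although results differ between labs on how much of the effect this retrieval explains. That matters for a sleep study, because such traces are unlikely to last until bedtime.

Adding a few more lags would help, but the answer would depend on how accurately the fading was modelled. Making recent history equivalent between conditions separates the explanations more directly.

I would append an unannounced test stretch of about sixty trials to each block, using the same half-congruent mixture for both. The first fifteen would be excluded to flush recent history, and the measure would be the difference in congruency effects over the remainder, according to the preceding block. Because real learning may also fade during that stretch, I would pilot it for sensitivity first. I am confident that the original interaction cannot establish accumulation, but only moderately confident that a lasting effect will be large enough to use.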